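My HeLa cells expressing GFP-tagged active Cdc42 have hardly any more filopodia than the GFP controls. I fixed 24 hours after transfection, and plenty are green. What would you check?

My first bet is too much expression for too long, since sustained Cdc42 activity often gives contracted or ruffled cells with few filopodia. I'd check these in order:

- Compare dim and bright cells on your existing coverslips. If dim ones are spikier, use a quarter of the DNA and fix at 8 to 16 hours.
- Look at live cells, because filopodia break easily. If fixation loses them, use warm 4% PFA without rinsing, and count with phalloidin.
- If controls are already spiky, plate sparsely and reduce serum for several hours.
- Sequence the plasmid to confirm Q61L or G12V, with GFP at the N terminus so membrane targeting is preserved.

If nothing changes, test activity by PAK pulldown and use myosin X as a positive control for filopodia.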